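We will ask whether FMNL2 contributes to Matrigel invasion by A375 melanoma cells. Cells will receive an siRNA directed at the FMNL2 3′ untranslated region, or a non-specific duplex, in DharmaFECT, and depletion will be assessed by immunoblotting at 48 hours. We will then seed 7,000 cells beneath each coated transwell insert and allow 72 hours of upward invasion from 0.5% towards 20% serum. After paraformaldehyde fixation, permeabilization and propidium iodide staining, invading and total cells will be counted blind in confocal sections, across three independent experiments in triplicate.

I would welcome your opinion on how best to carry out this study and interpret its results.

An A375 cell spends two days losing FMNL2, is detached, reattaches beneath the filter and then climbs for three more days. Division dilutes its siRNA, so protein could return before fixation at 120 hours. However, recovery would need to be early and substantial to erase an accumulated invasion deficit. Low serum initially slows division, and effective silencing commonly lasts about five days, so modest attenuation is more likely.

The same cell may lose unintended transcripts. Direct silencing of FMNL3 is unlikely because the paralogues' similarity lies mainly in their coding sequences. Seed-mediated effects on other genes are more plausible, and a non-specific duplex cannot reveal them. Conveniently, targeting the untranslated region allows rescue with the FMNL2 coding sequence.

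The assay should work as planned. Seed equal viable numbers, fix a depth threshold for invasion beforehand, include RNase so that propidium iodide resolves nuclei, and report invading cells as a fraction of the total, which largely accounts for growth differences. Blot a parallel culture at 120 hours. A lower invading fraction with good depletion would support a contribution of FMNL2 to invasion, with rescue or a second independent siRNA securing that attribution. An unchanged fraction is informative only if depletion persisted.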